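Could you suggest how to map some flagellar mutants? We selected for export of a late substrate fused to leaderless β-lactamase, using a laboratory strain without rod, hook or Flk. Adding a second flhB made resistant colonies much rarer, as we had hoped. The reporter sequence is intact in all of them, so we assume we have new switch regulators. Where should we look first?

Look at secY and fliQ. With recessive flhB mutants hidden, roughly half your survivors may be secY (prl) mutants that send the intact reporter through Sec. That fraction is tentative, so delete fliP in each isolate. Where resistance persists, export is nonflagellar, and you should sequence secY. Where it disappears, sequence fliQ, fliP and fliR in the original isolate. Partly defective pores probably delay FliK enough to flip the switch with nothing to measure. Deleting fliK or restoring flk should each abolish their late export.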